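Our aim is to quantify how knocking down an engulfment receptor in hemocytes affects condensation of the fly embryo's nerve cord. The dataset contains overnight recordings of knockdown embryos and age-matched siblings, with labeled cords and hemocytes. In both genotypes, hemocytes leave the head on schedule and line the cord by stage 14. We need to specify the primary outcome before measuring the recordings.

We will compare the genotypes directly. Hemocyte manipulations can mislead when they confine the cells to the head, where continued collagen IV deposition appears to damage the embryo and worsen condensation beyond simple cell loss. Our hemocytes disperse on time, so that concern does not apply and no ablation group is needed.

Each embryo's shortening, S, will be its decrease in cord length divided by its starting length. We will report 1 − S(knockdown)/S(sibling), using group means and a confidence interval, as the effect of the knockdown.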